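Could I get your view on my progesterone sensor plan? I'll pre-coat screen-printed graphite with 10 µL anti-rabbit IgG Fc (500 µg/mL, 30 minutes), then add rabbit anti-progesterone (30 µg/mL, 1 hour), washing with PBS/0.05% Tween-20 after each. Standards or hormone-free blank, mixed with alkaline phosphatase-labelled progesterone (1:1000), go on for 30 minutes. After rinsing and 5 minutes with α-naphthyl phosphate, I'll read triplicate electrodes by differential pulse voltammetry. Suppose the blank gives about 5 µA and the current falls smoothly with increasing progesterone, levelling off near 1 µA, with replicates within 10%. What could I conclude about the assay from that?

The first thing I notice is that there is no separate blocking step, so I wonder whether the enzyme conjugate could stick directly to the electrode and give current without binding the antibody. For that to mislead you, though, the stuck conjugate would have to supply much of the signal and also be displaced by free progesterone. A large enzyme adsorbed to graphite or a protein film should stay much the same whatever trace amount of steroid is present. Your 5 µg of coating IgG is also far more than a monolayer needs, and the Tween washes discourage further sticking.

The curve itself puts a limit on it. Nonspecific binding would remain at saturating progesterone, so it sits within the 1 µA floor, along with the electrode's background current. That is at most about a fifth of the blank. The other 4 µA disappears as progesterone rises, just as it should when hormone and conjugate compete for antibody sites.

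So I would conclude that you have a working competitive immunosensor, with roughly 80% displaceable signal, a fivefold ratio between blank and floor, and replicate scatter that is small beside that span. Fit a four-parameter logistic curve against log concentration, take the midpoint near 3 µA as your IC50, and use roughly 4.2 to 1.8 µA as the working range for reading progesterone in that buffer.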